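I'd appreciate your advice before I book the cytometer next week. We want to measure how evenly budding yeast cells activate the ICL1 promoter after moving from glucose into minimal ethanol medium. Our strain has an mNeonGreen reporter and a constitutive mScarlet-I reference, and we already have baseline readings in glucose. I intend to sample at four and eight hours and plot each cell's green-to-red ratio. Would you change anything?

Yes, make mScarlet-I the ICL1 readout and normalize it to forward scatter. Your shift can strongly acidify a subset of cells. Although the proteins' familiar pKa values are close, mNeonGreen fades in those cells while mScarlet-I remains bright, so uniform activation could look like responders and nonresponders.

Confirm that the red construct induces properly, exclude doublets and budding cells, and calculate red height divided by forward-scatter height. Shift constitutive controls for both colors too, looking for a split in green and verifying that red scales with scatter and gives one normalized peak.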